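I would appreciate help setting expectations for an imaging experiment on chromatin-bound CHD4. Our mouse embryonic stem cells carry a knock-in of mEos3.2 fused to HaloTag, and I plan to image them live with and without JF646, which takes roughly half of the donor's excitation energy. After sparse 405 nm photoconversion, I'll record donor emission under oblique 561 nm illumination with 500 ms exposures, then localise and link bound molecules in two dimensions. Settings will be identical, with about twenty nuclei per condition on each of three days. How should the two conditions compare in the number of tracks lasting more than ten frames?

Your tracks face a competition between bleaching, unbinding and missed detection. Transferring half the excitation energy halves the donor's time in the excited state, so it should bleach roughly half as fast while emitting half as many photons per frame.

Could that dimming lose the spots? If a donor gives roughly 300 to 600 detected photons in 500 ms, you would retain 150 to 300. Localisation error would grow about 1.4 to 2 times, perhaps from 30 nm to 45–60 nm, still well inside a linking radius of a few hundred nanometres. With oblique illumination and sparse conversion, losses should be modest unless your unlabelled condition is already near threshold.

Unbinding could cap the gain if nearly all CHD4 left well before five seconds, but mEos3.2 typically bleaches within seconds, so the stably bound fraction should benefit. As a rough illustration, extending mean bleaching time from four frames to eight raises survival beyond ten frames from 8% to 29%. Unbinding reduces both figures, while acceptor bleaching and incomplete labelling narrow the ratio.

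I would expect more tracks exceeding ten frames with JF646, plausibly two to three times as many for equal numbers of photoconverted molecules. The spots will be dimmer, and their longer tracks will reflect photoprotection without any change in CHD4 binding.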